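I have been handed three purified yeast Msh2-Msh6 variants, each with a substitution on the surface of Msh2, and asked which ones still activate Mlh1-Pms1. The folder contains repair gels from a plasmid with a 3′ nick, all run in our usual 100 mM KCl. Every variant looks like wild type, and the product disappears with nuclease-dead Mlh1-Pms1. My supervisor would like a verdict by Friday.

I cannot call these proficient yet. The dead nuclease shows that repair needs incision, but 100 mM KCl can still completely hide poor activation. I will run each variant beside wild type at 100 and 140 mM total KCl, counting storage buffers, in both repair and direct nicking assays. If wild type weakens, I will use the highest intermediate concentration it tolerates. From three experiments, I will calculate (variant − background)/(wild type − background) at each concentration. A ratio that drops as salt rises marks a defect, and any variant that holds up still needs genetic confirmation.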